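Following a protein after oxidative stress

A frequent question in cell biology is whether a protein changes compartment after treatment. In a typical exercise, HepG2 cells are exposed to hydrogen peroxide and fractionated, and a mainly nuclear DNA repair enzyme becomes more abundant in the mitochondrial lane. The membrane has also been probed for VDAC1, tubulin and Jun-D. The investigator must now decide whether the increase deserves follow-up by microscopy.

Probe treated and untreated fractions for histone H3 before interpreting the increase. Damaged nuclei can shed chromatin into the mitochondrial pellet, and H3 reveals it. Jun-D and c-Jun cannot settle the matter, because both are also mitochondrial residents in these cells, and their bands could lead you to dismiss real movement.

Load equal protein and require intense nuclear H3. If the mitochondrial lanes remain virtually blank on long exposure, proceed to independent localization even when Jun-D is present. If H3 is evident, fractionate again more gently.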